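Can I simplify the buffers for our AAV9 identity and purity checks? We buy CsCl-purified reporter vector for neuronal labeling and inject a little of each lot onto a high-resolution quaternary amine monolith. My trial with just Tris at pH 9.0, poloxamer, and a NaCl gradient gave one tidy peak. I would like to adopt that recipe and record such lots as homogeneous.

Add magnesium before judging homogeneity, because it changes what the column separates. Some full capsids have their negatively charged VP1 N-terminus exposed. CsCl leaves them in the preparation, and magnesium-free chromatography can bury them in the main peak. Compare 2, 5, and 10 mM MgCl₂, matched in both buffers, and adopt a concentration that resolves any later peak. For AAV9 on a high-resolution monolith, 2 mM can suffice, while AAV8 calls for 10 mM. Evidence that these particles are less potent is thin and confined to AAV8, so test transduction before rejecting lots.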